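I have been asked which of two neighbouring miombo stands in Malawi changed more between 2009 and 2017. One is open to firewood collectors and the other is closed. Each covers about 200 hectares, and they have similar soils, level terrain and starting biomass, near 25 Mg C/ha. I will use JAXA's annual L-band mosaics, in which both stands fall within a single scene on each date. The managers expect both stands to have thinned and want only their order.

Most people would start by subtracting the earlier backscatter from the later for each stand and comparing the answers. Before doing that, I should think about when it misleads.

Annual mosaics of dry woodland join paths acquired on different days, and their differences can show stripes that resemble biomass change. ALOS and ALOS-2 can also disagree by about 1 dB over stable trees. If I needed the tonnes lost, or a comparison across paths, I would cross-calibrate and build composites that downweight anomalous years, checking them against plain averages.

Here, though, the stands share one scene in 2009 and one in 2017. They are adjacent and alike, so the sensor shift and the conditions on each day are common to both. Adding the same offset to two changes in decibels leaves the gap between them untouched. The simple comparison answers the question, and my steps are these.

1. I will draw both boundaries and trim the edge pixels, so that neither stand picks up signal from the other.
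2. I will convert the HV backscatter to linear power and average it within each stand for each year. Averaging so many pixels suppresses speckle.
3. I will calculate each stand's change in decibels as 10 × log10(2017 mean / 2009 mean).
4. I will subtract the closed stand's change from the open stand's change, which cancels their shared offset. A negative value means that the open stand fell relative to its neighbour.
5. I will repeat the calculation in large blocks within each stand, to see whether the gap stands out from local variation.

Their biomass is well below the 50–75 Mg C/ha at which backscatter saturates, so the signal should respond to thinning. I will go ahead with the two dates and report the order, without presenting either stand's own change as an absolute loss.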